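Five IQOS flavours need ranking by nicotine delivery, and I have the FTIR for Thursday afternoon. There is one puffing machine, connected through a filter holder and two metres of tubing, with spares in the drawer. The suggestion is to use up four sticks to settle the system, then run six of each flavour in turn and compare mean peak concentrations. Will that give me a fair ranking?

Over consecutive IQOS sticks, nicotine goes from peaking with the volatile gases to peaking progressively after them. My own view is that it lodges in the sampling path and evaporates later. Build-up also lets less sample through, so the last flavour could lose simply by going last, while the four settling sticks would be the least delayed of the day. Reference cigarettes keep their timing, so they can't clear our rig.

I'll begin with ten sticks of one flavour on clean tubing and a new filter, noting nicotine's delay behind carbon monoxide and its integrated yield through the tail. An eleventh, after cleaning and changing the filter, will show whether the signal resets. I'll rank by integrals, since peak-based yields are only ceilings and a shorter peak needn't mean less nicotine.

Should delay and yield stay level, I can interleave flavours and count everything. Should they move, I'll try three sticks per run, each run with clean tubing and a new filter, in shuffled flavour order. I wouldn't claim that beats a conditioned line for accuracy, so I'll collect each flavour directly on pads to confirm the yields. I'll wash the spare tubing on Wednesday.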